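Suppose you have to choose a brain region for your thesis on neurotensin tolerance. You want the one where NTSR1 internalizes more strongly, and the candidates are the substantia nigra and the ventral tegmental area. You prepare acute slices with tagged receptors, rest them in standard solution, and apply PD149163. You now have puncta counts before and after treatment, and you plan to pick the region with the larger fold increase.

Before you choose, think about that denominator. Cutting probably releases the tissue's own peptide, sending receptors inside early. Whichever region gets more exposure could look less responsive just because it had a head start.

So collect those counts again, recovering and holding the slices in 1 μM SR48692, a reversible blocker. Withdraw it only at the microscope, record a drug-free baseline, and add 10 μM PD149163. Leftover blocker won't prevent a clear response at that dose. Peptide release is an inference, so check the benefit against unblocked slices in both regions. Then make your choice.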